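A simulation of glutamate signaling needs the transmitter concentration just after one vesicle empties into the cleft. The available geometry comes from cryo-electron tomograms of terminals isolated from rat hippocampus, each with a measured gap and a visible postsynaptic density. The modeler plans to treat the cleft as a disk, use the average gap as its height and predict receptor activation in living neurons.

For N molecules spread over area A and height h, concentration before escape is proportional to N/(Ah). Any height error therefore enters the prediction.

Homogenization leaves some terminals with a sealed postsynaptic compartment and others with an open patch. The former retain a spacing near 32 nm, close to the intact 31 nm. The latter can widen to about 40 nm while their densities still look preserved.

If a fraction f is open, the average becomes:

h ≈ 32(1 − f) + 40f = 32 + 8f nm.

Thus the average partly records how the tissue broke. At f = 1, height is about 30% too large and concentration is nearly a quarter too low.

To remove f, trace each postsynaptic membrane, set uncertain cases aside and average sealed and open junctions separately. These coefficients are provisional, so check the difference in each preparation. Use the sealed internal control for h once it matches intact synapses. Finally, if you measured between bilayer centers, subtract 4–5 nm to obtain the fluid gap.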